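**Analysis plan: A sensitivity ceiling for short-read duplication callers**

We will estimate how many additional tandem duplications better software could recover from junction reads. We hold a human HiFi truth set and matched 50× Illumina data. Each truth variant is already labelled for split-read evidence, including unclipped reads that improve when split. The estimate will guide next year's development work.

Unsupported duplications will not be presumed identical to the reference, since most have distinctive, poorly sequenced junctions. On accurate long-read consensus alleles, we will measure the proportion of read-length breakpoint windows aligning better to the variant-edited reference than to the original. We will also count real short reads crossing without errors, against supported duplications as a baseline.

Proportions below 0.3 will indicate limited sequence information. Proportions of at least 0.5 with under five clean reads will suggest limited data quality. Variants high on both measures will be our candidates for software gains.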